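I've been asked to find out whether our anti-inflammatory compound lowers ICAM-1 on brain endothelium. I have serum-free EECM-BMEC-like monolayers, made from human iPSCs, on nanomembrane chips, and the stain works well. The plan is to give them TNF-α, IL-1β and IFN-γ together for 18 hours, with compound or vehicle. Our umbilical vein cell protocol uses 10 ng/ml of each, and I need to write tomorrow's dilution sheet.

I should aim for about 10 pg/ml each, a thousandth of our usual dose, after piloting upward from 1 to 100 pg/ml beside untreated chips. In these cultures, 25 pg/ml breaks most barriers overnight and 50 to 100 removes cells. A dim ICAM-1 image could then mean missing endothelium, and I might credit the compound. So I'll establish coverage first, viewing the whole membrane live and later counting nuclei, before interpreting brightness. That dose window is known for only one line and platform, so mine may differ.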